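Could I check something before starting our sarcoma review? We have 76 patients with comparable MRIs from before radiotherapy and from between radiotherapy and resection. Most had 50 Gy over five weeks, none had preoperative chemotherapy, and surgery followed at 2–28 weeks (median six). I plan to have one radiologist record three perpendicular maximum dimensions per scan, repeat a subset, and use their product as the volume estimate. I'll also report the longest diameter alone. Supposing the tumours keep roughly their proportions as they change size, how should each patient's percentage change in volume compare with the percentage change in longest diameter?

The wide interval to surgery is worth considering, because the second scans may catch tumours at different stages of swelling, shrinkage or regrowth. That could matter when comparing response between patients, so record the time from radiotherapy to MRI. However, each patient's diameter and volume come from the same pair of scans. Timing affects how much the tumour has changed, but could only alter the relationship between the two measures by changing its shape, which you are supposing stays roughly constant.

Radiotherapy also does more than kill tumour cells. Haemorrhage and necrosis can enlarge a responding mass, while surrounding oedema and contrast uptake in inflamed tissue can blur its edge. True enlargement follows the same geometry whatever its cause. A blurred edge adds scatter: as a rough example, 2 mm on each axis of an 8 cm mass is 2.5% in diameter and about 8% in volume. That could obscure small changes but would leave the overall relationship intact, particularly if the same sequence is measured each time. Resection and fixation come after both scans, so they cannot contribute.

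With proportions preserved, the volume ratio should therefore be the cube of the diameter ratio. If d is the fractional change in longest diameter, the percentage change in volume is 100 × [(1 + d)³ − 1]. Your product overstates an ellipsoid's absolute volume, but the missing factor of π/6 cancels in the ratio. Volume will change in the same direction as diameter and by a larger percentage, about three times as much for small changes. Diameter reductions of 10%, 20% and 30% correspond to volume reductions of about 27%, 49% and 66%, while increases of 10% and 20% correspond to gains of about 33% and 73%.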